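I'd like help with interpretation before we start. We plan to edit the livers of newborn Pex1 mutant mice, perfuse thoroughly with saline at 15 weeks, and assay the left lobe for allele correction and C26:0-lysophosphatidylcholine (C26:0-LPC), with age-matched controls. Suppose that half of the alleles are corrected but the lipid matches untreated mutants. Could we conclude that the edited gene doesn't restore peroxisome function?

Trapped blood would be the usual objection, but your perfusion largely takes care of that.

The weaker link is the inference from a single metabolite to an entire organelle. Being measured inside a repaired tissue doesn't mean that a compound is governed by the repair, since it may be produced, exchanged or cleared by other routes. For LPC, these include phospholipid synthesis, acyl remodeling, lysophospholipases and bile. You could therefore declare functioning peroxisomes dead.

In fact, your supposed result is what successful correction looks like in these mice. Liver C26:0-LPC can hold at untreated levels for months while total C26:0 in the same organ nearly normalizes. Which route, if any of those, accounts for this is unknown.

Keep the other lobes for histology, the peroxisomal membrane protein ABCD3, total fatty acids after hydrolysis and C27 bile acid intermediates. Suspect inadequate correction if these remain abnormal too. If they recover, report restored liver function, and describe the persistent C26:0-LPC separately, without calling it permanent or harmless.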